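This method is for comparing the herbicide sensitivity of plant protoporphyrinogen oxidase (PPO) variants in hem14 knockout yeast on glycerol-ethanol plates, where growth requires the plant enzyme.

Using one pH for every herbicide can weaken some of them, letting wild type grow and hiding differences between variants. In yeast expressing Bassia scoparia PPO1, saflufenacil inhibits growth more at pH 3 than at pH 6, whereas carfentrazone does the reverse. Changing pH does not rescue every compound. Surface-applied fomesafen leaves this yeast growing at either pH at 500 µM, thousands of times its enzyme IC50, although it controls plants.

Low pH may help saflufenacil by leaving more of this weak acid uncharged and able to enter cells, or it may instead alter stability, solubility or efflux. Why carfentrazone responds in reverse is unknown. Fomesafen's failure could reflect poor uptake, efflux or metabolism, or simply the surface application.

Choose the pH separately for each herbicide by testing wild type first, starting at pH 3 for saflufenacil and pH 6 for carfentrazone. One way to dose the plates is to mix in 100 mM DMSO stocks at 5 mL per liter for 500 µM saflufenacil and 1 mL per liter for 100 µM carfentrazone. These conditions stop nearly all wild-type growth while resistant variants grow densely. The doses are roughly 600 and 200 times the enzyme IC50s, but lower ones may suffice, particularly for carfentrazone.

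Never read growth as resistance when wild type also grows. Use enzyme or whole-plant assays for any compound that fails to stop wild type.

These conditions hold for B. scoparia PPO1 expressed from the ADH1 promoter in one yeast background, where saflufenacil and carfentrazone resistance on plates agrees with resistance in purified enzyme and transgenic plants. For another herbicide, enzyme, promoter or host, spot wild type, a variant known to resist that herbicide and an empty-vector strain at pH 3 and pH 6, with 0, 5, 20, 100 and 500 µM herbicide mixed into the agar and DMSO matched. Confirm that only the complemented strains grow without herbicide, then take the lowest dose that stops wild type but spares the variant.

A shared pH is fine when it gives that separation for every herbicide in your set. By default, run saflufenacil at pH 3 and carfentrazone at pH 6, and score variants only where wild type is suppressed.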